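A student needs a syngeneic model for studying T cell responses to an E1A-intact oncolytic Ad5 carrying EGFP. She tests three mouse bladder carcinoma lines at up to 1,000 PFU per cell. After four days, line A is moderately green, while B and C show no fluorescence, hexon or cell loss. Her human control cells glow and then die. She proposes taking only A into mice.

**1. What has she established about entry into B and C?**

Entry remains undecided. Infection in mouse cells can stop after early gene expression, before any of her readouts turn positive. A dark, healthy line can still express E1A, increase MHC I and CD80, and respond in vivo.

**2. Which measurement should determine her shortlist?**

She should blot for E1A 24 and 48 hours after giving 0, 10, 100 and 1,000 PFU per cell, using an immediately washed sample to expose carryover. Any line making new E1A stays. A line goes only if it is negative at the top dose while the human control is positive.

**3. If B makes E1A, what follows?**

B becomes a candidate for immune work, though this does not qualify it for oncolysis studies. She should compare surface MHC I and CD80 with mock at about 100 PFU per cell, analyzing live cells regardless of EGFP. Because support comes from a single line and backbone, she must then confirm efficacy in immunocompetent mice.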